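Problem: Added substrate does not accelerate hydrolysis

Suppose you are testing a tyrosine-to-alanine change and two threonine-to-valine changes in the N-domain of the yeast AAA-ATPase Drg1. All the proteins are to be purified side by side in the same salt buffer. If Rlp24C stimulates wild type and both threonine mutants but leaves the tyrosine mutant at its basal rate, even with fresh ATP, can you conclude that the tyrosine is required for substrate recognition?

A rate like this comes from a protein with both a mutation and a purification history, and in Drg1 both shape the result. A variant purified without nucleotide can show neither binding nor stimulation, yet show both when purified with ADP. Using one buffer for everything hides this dependence. Fresh ATP is no safeguard, as the binding difference remains after five minutes with 1 mM ATP. Whether the cause is retained ADP, misfolding without nucleotide or ADP carried into the assay is unsettled.

To resolve the result:

1. Prepare wild type and all three mutants in two ways, with no nucleotide and with 1 mM ADP in all purification buffers. Include the threonine mutants, because a normal basal rate can conceal an elevation seen only after purification with ADP.
2. Assay each preparation alone and with Rlp24C. Use at least two biological replicates in triplicate, and record both rates as well as their ratio.
3. Record association and dissociation by surface plasmon resonance, keeping 1 mM ATP in the preincubation and running buffer. An unstimulated mutant that never binds has a different defect from one that binds and fails to release.
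4. Score every mutant against wild type purified the same way. Wild type gives less binding signal after purification with ADP, so each series needs its own reference.
5. Set the two comparisons side by side. A defect found in both holds under both conditions. A defect found in only one is condition-dependent, and the comparison does not establish which preparation reflects living yeast.

Hold back the claim about the tyrosine until both series are measured. Describe it as required for binding in these assays only if binding is lost in both. Should the ADP preparation bind and respond, write that the mutant is defective after nucleotide-free purification and responsive after purification with 1 mM ADP.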